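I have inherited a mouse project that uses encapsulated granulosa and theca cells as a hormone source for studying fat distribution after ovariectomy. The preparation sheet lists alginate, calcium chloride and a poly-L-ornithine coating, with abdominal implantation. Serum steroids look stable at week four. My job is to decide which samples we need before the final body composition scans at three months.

Calcium gelation makes me wary of month two. In rats, estradiol can sag from day 40-60 despite steady progesterone, suppressed gonadotropins and intact, viable grafts with little fibrosis. Labs' outcomes conflict inexplicably, with coated omental capsules fading and uncoated subcutaneous beads lasting twelve weeks. I cannot assume either for mice, so I'll measure estradiol weekly through day 90, staggering bleeds across animals. If it falls alone, I'll suspect the gel, perhaps calcification, ahead of luteinization, since strontium can prevent both visible mineral and decline. Evidence is scant, so I'd compare both crosslinkers myself.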